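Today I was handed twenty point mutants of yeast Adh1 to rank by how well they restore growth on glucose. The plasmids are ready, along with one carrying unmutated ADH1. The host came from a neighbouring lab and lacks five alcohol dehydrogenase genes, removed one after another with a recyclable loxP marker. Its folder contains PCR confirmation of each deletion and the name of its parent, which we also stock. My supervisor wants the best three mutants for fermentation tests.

I should establish how close unmutated ADH1 brings this host to its wild-type parent before ranking anything. Successive Cre rounds could have left damage that those PCRs would miss. If that damage limits growth, every adequate mutant will stop at the same rate as my positive control, and a badly impaired enzyme will look normal.

My first run therefore holds the parent, the host with empty vector and the host with ADH1, all in one medium. Exponential slopes of ln(OD) against time give the rates, and recovery is µ(ADH1 rescue)/µ(parent). I can tolerate a moderate loss from plasmid burden. Good recovery, plus separation of known strong and weak enzymes, would let me keep the strain.

If recovery falls far short, I'll remake only the necessary deletions with Cas9 in the healthy parent, cure the guides and repeat the controls. Since we edit routinely, I'll start that build alongside the check. All twenty mutants then go into whichever host passes, and I'll measure ethanol and by-products before naming three.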